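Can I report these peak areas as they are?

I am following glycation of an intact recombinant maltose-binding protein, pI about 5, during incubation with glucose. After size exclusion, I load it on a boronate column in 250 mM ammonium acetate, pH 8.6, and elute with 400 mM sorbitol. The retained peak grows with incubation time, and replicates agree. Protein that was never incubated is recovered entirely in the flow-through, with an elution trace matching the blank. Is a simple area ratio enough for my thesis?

You get two peaks because sugar adducts attach reversibly to boronate while the remaining protein washes through. Sorbitol then displaces whatever was held.

With some acidic proteins, 250 mM ammonium acetate also encourages unglycated molecules to stick, making the ratio too high. The sign is a substantial retained peak in unstressed material, and the response is to reduce the salt toward 100 mM. Your unincubated protein passes through completely in the very buffer you use, so that background binding is absent. Keep your conditions, since reducing the salt has nothing to correct and might weaken capture.

Subtract the blank from each 280 nm trace, integrate both peaks, and calculate 100 × retained area / (retained area + flow-through area). Present this as apparent percent glycation, with the unincubated result beside it.

For routine validation, make sure extra sorbitol does not enlarge the retained peak, and obtain intact masses for both fractions of a late sample. That shows whether the column is separating the +162 Da species or also catching other products of incubation.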